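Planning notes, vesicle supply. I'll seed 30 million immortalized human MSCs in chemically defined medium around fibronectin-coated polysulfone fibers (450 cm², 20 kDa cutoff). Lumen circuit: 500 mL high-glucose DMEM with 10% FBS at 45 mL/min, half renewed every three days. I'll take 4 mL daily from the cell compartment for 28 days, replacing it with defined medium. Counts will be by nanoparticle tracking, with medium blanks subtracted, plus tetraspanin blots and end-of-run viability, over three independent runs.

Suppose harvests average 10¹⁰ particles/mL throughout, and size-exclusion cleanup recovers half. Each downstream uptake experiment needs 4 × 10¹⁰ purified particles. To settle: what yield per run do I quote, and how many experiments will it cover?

Your harvests total 112 mL over 28 days, which at 10¹⁰ particles/mL gives 1.12 × 10¹² particles before cleanup.

I considered whether the membrane could starve the cells, but it would have to severely impede small solutes. Glucose, at 180 Da, passes readily through a 20 kDa cutoff, and you have ample area and flow. The circuit starts with about 2.25 g of glucose and receives about 1.1 g at each renewal, against a rough demand of 0.1–0.2 g per three days for the seeded cells. That leaves room for severalfold growth.

Serum particles could inflate your counts if they reached the harvest, but vesicles and lipoproteins are far too large to cross intact fibers. The same barrier retains your product, and your blanks cover the defined medium's background.

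Quote about 5.6 × 10¹¹ purified particles per 28-day run, after 50% recovery. At 4 × 10¹⁰ each, that covers 14 uptake experiments per run, or 42 across all three. This uses the whole yield, so any purified material taken for blots and counting comes out of that allowance.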